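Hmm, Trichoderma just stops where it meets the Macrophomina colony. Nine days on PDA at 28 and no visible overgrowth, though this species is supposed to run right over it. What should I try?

Try weaker medium first, such as quarter-strength PDA, with water agar alongside. Rich PDA lets Macrophomina build a dense, well-defended colony and tends to dampen Trichoderma's mycoparasitic enzymes. That said, overgrowth varies a lot between strains, so yours may simply deadlock with this isolate.

Before discarding the current plates, examine the contact zone for coiling or collapsed hyphae, since thin overgrowth is easy to miss against black microsclerotia. Trichoderma can also enter some hosts along the agar, beneath the colony's surface. That may not happen with Macrophomina, so check a vertical section through the contact zone. Also transfer full-depth plugs from 5, 10 and 20 mm inside the Macrophomina side to fresh agar. If Trichoderma grows out, it may already be invading, although stray spores can give the same result. If you need to quantify it, harvest everything within the Macrophomina outline on spare plates, down to the agar, and count copies per colony by absolute qPCR with Trichoderma-specific primers. DNA alone won't prove parasitism.

If the stall is real, these are the causes I'd consider, likeliest first:

- The medium and timing favour Macrophomina, which grows very well at 28 °C. Alongside the weaker agar, try 25 °C and a two-day head start for Trichoderma, and keep the plates for two to three weeks.
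- The strain pairing is a poor match. Test a few other Trichoderma isolates and, if possible, a second Macrophomina.
- Macrophomina is releasing inhibitors, especially if you see a clear gap or stunted tips. Grow it on cellophane for two days, peel it off, and inoculate Trichoderma on that agar. Poor growth compared with a control suggests inhibitors or nutrient depletion, and a more tolerant strain is the practical fix.
- Your Trichoderma has weakened through subculturing or is misidentified. Go back to an early stock, and check identity with tef1 or rpb2, since ITS separates these species poorly.

The quickest comparison is full against quarter-strength PDA, three plates each, with Rhizoctonia solani or another susceptible host as a positive control. Overgrowing only the control points to the pairing, while overgrowing neither points to your Trichoderma. Leave the plates unsealed and give them some daily light, because green sporulation makes the advancing front much easier to see.

If it stalls under all conditions, with no sign of growth inside the colony, record it as deadlock and screen other strains.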